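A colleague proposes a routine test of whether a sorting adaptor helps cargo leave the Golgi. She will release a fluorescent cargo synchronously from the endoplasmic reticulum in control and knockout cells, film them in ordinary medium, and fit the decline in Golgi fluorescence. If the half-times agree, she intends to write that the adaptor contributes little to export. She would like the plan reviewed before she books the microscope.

Repeat the comparison with microtubules removed before calling the adaptor unimportant. In HeLa cells, losing the adaptor AP-1 barely alters Golgi exit of GPI-anchored (lipid-anchored) cargo, yet exit takes 1.5 to 2 times as long as in controls once microtubules are gone. Whether her adaptor behaves this way is an open question, but if it does, her plan would overlook it.

She should prepare both genotypes with and without 10 µM nocodazole, a microtubule-depolymerizing drug, starting four hours before release and keeping it present. All samples get 100 µg/mL cycloheximide at release. She should film for two hours, outline every Golgi stack with a marker, and compare half-times from peak fluorescence. Arrival needs its own measurement, because late arrival can resemble slow exit. She should also inspect intact cells for excess tubules.

Controls should slow only modestly in nocodazole. If they stop exporting, that arm tells her nothing. If the knockout's defect grows or tubules are excessive, she should report both conditions and examine sorting. If the defect does not grow and carriers look normal, she should use her intact-cell result.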